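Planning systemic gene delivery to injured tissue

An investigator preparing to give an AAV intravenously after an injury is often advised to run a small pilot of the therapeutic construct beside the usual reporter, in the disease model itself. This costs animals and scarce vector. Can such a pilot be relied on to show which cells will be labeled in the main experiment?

Without that pilot, the predicted share of a cell type can be wrong about fiftyfold. One week after stroke and intravenous PHP.eB, endothelial cells account for around half of labeled cells in mice given GFP alone and around 1% in mice given NeuroD1-GFP, despite identical capsid and promoter. Other cargos and injuries need not behave alike, so each calls for its own comparison.

The pilot is a sound guide to labeling because it measures the real construct under the real conditions. Give each vector to about three injured animals at the planned dose, route and time, and include healthy reporter animals. On day 7, score GFP against the cargo and cell markers, such as CD31 and NeuN, in matched lesion regions.

Its answer applies to the day sampled: the gap above is only about fourfold on day 3. Nor does an absence of GFP establish an absence of cargo, for which RNA from endothelium isolated irrespective of fluorescence is a reasonable check. The investigator should therefore run the pilot, add a harvest at the study's endpoint, and commit the cohort on the therapeutic construct's results.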